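In a cultured cardiac cell line, a drug that causes a small, slow ER Ca²⁺ leak can raise the signal of the mitochondrial matrix probe mito-R-GECO1 while the ratiometric probe 4mtD3cpv stays flat. Because 4mtD3cpv still responds to ATP, anyone using it alone gets a working positive control and an apparently convincing negative result.

The likely explanation is sensitivity, since mito-R-GECO1 has a listed Kd of about 0.14 µM, against 0.6 µM for 4mtD3cpv. However, R-GECO1 is pH-sensitive, so drug-induced shifts in matrix pH could contribute to its signal.

Use mito-R-GECO1 to look for small, slow changes that 4mtD3cpv does not show. You lose ratiometric correction, so include a time-matched vehicle for drift, as well as a matrix pH control.

For a leak through intracellular TRPV1, a workable recipe is to transfect 2 µg of plasmid per well of a six-well plate 48 hours ahead and image every 5 seconds at room temperature, in Ca²⁺-free buffer with 1 mM EGTA. Add 10 µM resiniferatoxin during the recording, use 100 µM ATP as a separate positive control, and finish with 1 µM ionomycin. Confirm release with an ER sensor. Pretreatment with 10 µM iodoresiniferatoxin blocks most of the release, but also test this antagonist alone, because it can lower the R-GECO1 signal. Treat agonist preincubation as a different experiment, since 30 minutes of resiniferatoxin can lower resting matrix Ca²⁺ as read by 4mtD3cpv.

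In general, a probe that reports a large transient can still miss a small, slow change. This particular probe ranking holds for resiniferatoxin in SV40-transformed H9c2 cells, and a larger leak or another cell type might change it. In a similar system, confirm flat traces with a higher-affinity probe by default. Establish your own dose and time course, starting in the nanomolar range for resiniferatoxin.

If your conclusion hangs on the signal being Ca²⁺, compare both probes on sister coverslips. When only R-GECO1 responds, confirm that pH cannot explain the signal or that blocking the mitochondrial Ca²⁺ uniporter removes it. When both detect only ATP, verify ER release and titrate the dose before reporting no detectable transfer.

A ratiometric probe remains right for comparing resting levels between separately treated cells, because raw R-GECO1 brightness depends on expression. Keep 4mtD3cpv for those comparisons, for large transients and for any stimulus it already detects. When it stays flat during a slow leak, record with mito-R-GECO1 before accepting the result.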